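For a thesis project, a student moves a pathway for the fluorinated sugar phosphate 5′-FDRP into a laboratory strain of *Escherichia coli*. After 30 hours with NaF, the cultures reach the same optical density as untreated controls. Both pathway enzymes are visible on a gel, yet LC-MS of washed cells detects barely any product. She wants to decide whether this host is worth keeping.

**1. Do these data justify abandoning the host?**

They do not, because she has measured only what the cells retained. A phosphate group seems to guarantee retention, but that depends on sound membranes. Prolonged fluoride exposure can make some cells permeable while the rest keep the optical density rising. A working pathway can then look inactive.

**2. What should she measure next?**

She should assay the spent medium first, with submicromolar standards, and then the wash and pellet. Each amount is concentration times volume divided by spike recovery, scaled to one culture volume. Calling these amounts M, W, and P, she obtains the extracellular share as M/(M + W + P). She should judge the host by the total per unit of dry weight.

**3. Can she assume that most product is outside?**

No. That is the expectation for fluoride-fed *Pseudomonas putida*, but the evidence is narrow and may not transfer. Her own fractions will settle the location. To check for damage, she can compare propidium iodide fluorescence per cell density after a day with NaF, equimolar NaCl, or neither.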